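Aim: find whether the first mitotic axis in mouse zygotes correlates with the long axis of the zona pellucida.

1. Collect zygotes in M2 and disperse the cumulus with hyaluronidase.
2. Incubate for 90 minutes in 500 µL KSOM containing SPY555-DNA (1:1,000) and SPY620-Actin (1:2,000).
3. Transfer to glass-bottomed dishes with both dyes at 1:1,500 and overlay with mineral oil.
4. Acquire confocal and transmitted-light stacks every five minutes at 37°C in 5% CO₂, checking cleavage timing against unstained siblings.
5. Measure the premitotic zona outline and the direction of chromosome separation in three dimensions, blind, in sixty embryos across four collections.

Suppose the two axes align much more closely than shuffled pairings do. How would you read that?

The two axes come from different physical signals, the zona from its transmitted-light outline and the division from labelled chromosomes. The actin dye marks the cell cortex, so it need not define either measurement. Because the zona is measured before mitosis, elongation during anaphase is also unlikely to have created the shape against which division is compared.

A shared imaging bias deserves consideration. Poor axial resolution or refractive mismatch could distort both directions, and embryos resting on glass might tend to have both axes horizontal. That could produce apparent alignment against a uniformly random expectation. Shuffled pairings, however, retain these common directional preferences, so a bias shared across embryos should appear in the shuffled data too. Nearly spherical zonae will have poorly defined long axes, but that noise should mostly weaken an association.

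The dyes could perturb the embryos, particularly the actin probe, which can stabilise filaments. They are used dilute, and comparison with unstained siblings checks for gross disturbance. Normal timing does not prove normal spindle positioning, but there is no clear reason for mild perturbation to create a strong match to each embryo's own zona. Loss of dye into the oil would mainly dim the images, and hyaluronidase acts on the cumulus matrix and should leave zona shape largely intact.

The zona might shape the cell and thereby orient the spindle, or both axes might reflect earlier oocyte geometry. Either would give the same result, but this does not undermine an aim confined to correlation.

Alignment well beyond the shuffled pairings can therefore be read, with reasonable confidence, as a real association between the zona's long axis and the first mitotic axis under these culture conditions. It would not establish that the zona causes the orientation. The risk of an artefact appears low, and the experiment should go ahead as planned.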